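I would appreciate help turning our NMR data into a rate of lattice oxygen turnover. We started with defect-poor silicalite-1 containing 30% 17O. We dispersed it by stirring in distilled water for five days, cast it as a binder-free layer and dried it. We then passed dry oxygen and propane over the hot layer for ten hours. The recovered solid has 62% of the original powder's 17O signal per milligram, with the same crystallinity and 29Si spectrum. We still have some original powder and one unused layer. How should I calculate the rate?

The usual calculation would divide the missing 38% by ten hours, but that assumes the layer entered the reactor at 30% enrichment. It probably did not. Pure-silica MFI exchanges framework oxygen with liquid water at room temperature, even when it has few defects and keeps its crystallinity. About a week of stirring can replace roughly a third, so dispersion could explain most of your loss.

That figure is only a guide inferred from label uptake. Your unused layer can supply the real baseline.

1. Confirm that it had the same stirring time, agitation and drying as the reacted layer. If not, put a small portion of original powder through that exact preparation.

2. Dry and weigh the original powder, unused layer and reacted layer, correcting for any carbon deposit.

3. Record short-flip-angle 17O MAS spectra under identical conditions. Convert areas per milligram into enrichments, using the original powder as the standard provided it has stayed dry.

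4. Calculate the fraction exchanged during preparation as f = (x − x0)/(xw − x0). Here x is the unused layer's enrichment, x0 is 0.30 and xw is about 0.0004.

5. Allow 1/(1 − f)² times the original scans for equal signal-to-noise. A loss of one third requires a little over twice as many.

6. Use triple-quantum MAS to confirm that the remaining label is in Si–O–Si sites. Treat diffraction and 29Si NMR only as damage checks.

7. Calculate the fraction lost in the reactor as 1 − xr/x, where xr is the reacted layer's enrichment. Allow several percentage points of uncertainty, and report only an upper limit if the layers agree within it.

If a real difference remains, measure several reaction times before quoting a rate. Any steam formed in the reactor needs its own control, since the room-temperature guide does not cover it. For future layers, use a water-free dispersion.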